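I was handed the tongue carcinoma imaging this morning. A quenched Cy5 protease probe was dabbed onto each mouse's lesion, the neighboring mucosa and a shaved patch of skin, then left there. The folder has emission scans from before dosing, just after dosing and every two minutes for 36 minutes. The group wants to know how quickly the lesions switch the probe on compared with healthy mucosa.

If I rush this with a single Cy5 spectrum, I could make healthy mucosa look active and mistake liquid collecting beside the tongue for enzyme activity. Quenching leaves some glow. Could I just subtract frame one? No, that removes a constant, and the unreacted probe keeps moving and being consumed.

Its emission may be shifted, though, which would let me give it its own channel. The earliest dosed skin is my best intact reference, since a lesion can start activating within a minute. For the activated reference I want the lesion at its peak, with tissue effects included. I'll subtract each spot's predose spectrum, then fit all scans as nonnegative mixtures of those two shapes, that mouse's autofluorescence and the bare stage. I'll plot the summed activated weight, minus its predose value, per treated area.

I can't assume our probe shifts, as the evidence is narrow. Do the peak-normalized shapes differ more than replicates do? Does skin stay low in the activated channel? If I can't separate them, I'll use one spectrum with baseline subtraction. Either way, I need to request an inhibitor control.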